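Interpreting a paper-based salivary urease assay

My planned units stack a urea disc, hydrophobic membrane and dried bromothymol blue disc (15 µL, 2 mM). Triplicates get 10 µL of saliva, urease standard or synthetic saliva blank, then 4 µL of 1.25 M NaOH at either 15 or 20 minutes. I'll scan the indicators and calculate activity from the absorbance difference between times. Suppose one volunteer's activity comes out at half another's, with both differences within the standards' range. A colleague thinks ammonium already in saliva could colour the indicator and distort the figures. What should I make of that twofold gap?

I'll follow an ammonium ion that arrives with the saliva. It soaks into the urea disc and, near neutral pH, mostly stays charged and cannot cross the hydrophobic membrane. Meanwhile, urease meets dissolved urea and steadily adds more ammonium. Then 5 µmol of NaOH arrives, far more than 10 µL of saliva can buffer, stopping the enzyme and turning old and new ammonium alike into ammonia that can reach the dye. So the colleague is right that existing ammonium colours the indicator. But the same starting amount is present in the 15 and 20 minute units and gets the same treatment, so it subtracts out, leaving the ammonia made during the extra five minutes.

That cancellation would weaken if the background pushed the dye near saturation. The disc holds 30 nmol of indicator, and saliva at roughly a few millimolar ammonium brings a few tens of nanomoles, although only part will cross and react. I would therefore expect noticeable background colour. To create the whole gap, though, it would have to halve the response slope for one volunteer. That would show as raw absorbances well up on the flattening part of the response, which the existing scans can reveal.

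I also wonder whether the enzyme is still working during those last five minutes. Urease tolerates twenty minutes at room temperature well, and a covered disc should remain wet. Modest drying would affect the standards and both samples similarly, so it is an unlikely source of a twofold difference.

I would read the gap as a real, roughly twofold difference in urease activity between those saliva samples. I'd keep the interval from NaOH to scanning fixed and confirm that the raw absorbances lie in the responsive range, but the two-time subtraction already deals with the ammonium your colleague is worried about.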